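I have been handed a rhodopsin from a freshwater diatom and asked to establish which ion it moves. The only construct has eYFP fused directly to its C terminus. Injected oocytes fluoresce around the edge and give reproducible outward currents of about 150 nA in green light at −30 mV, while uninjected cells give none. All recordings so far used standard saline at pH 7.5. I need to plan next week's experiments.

I would worry about the construct if it were silent or barely responsive, since a directly attached tag or poor surface delivery can conceal a functional rhodopsin. This fusion already produces a clear light-dependent current. I can keep it and go straight to the ion tests.

I'll inject about 30 ng of cRNA and hold the oocytes at 16°C with 1 µM all-trans-retinal for two to three days. Then I'll measure light responses from −120 to +30 mV, with a known proton pump in the same batch.

Outward current alone could reflect protons leaving, sodium leaving or chloride entering. To separate these, I'll replace sodium with N-methyl-D-glucamine, then chloride with aspartate, and finally vary external pH from about 5.6 to 8.8. I'll return to standard saline between changes to check for rundown.

An outward proton pump should keep working through both replacements. Its current should remain outward while shrinking at negative voltages and in acid. If it reverses, I'll suspect a channel and resequence the clone, looking closely at the conserved helix III arginine.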